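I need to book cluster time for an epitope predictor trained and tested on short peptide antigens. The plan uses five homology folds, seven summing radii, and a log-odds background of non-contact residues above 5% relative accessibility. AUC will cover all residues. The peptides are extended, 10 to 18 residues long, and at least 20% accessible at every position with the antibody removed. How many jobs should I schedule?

The count depends on whether one background is enough. I see an entry requirement for training that doesn't apply at testing, and such a rule can hide a contrast that the test rewards. In folded antigens, excluding the core removes much of the compositional signal behind summed log-odds, and an exposure term doesn't bring it all back.

For that to happen, the rule has to exclude something. My least exposed residue is at 20% or more, and the threshold is 5%. Filtered and unfiltered counts will be identical in every fold, so a second background would just duplicate the work.

I'll keep the plan and book 35 jobs, one for each fold and radius, choosing the radius from training data within each fold.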